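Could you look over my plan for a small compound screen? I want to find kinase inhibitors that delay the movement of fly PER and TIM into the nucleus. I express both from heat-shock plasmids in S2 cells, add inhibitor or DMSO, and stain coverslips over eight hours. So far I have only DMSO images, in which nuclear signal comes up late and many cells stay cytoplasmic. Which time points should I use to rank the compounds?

Nuclear signal arises when importin α1 binds TIM and brings it in with PER attached. Some S2 sublines appear short of this importin, so your late baseline may reflect slow transport, which could conceal an inhibitor's effect.

Before screening, blot for importin α1. Then transfect wild-type PER and TIM with either constitutively expressed, full-length importin α1 or empty vector. Two days later, heat-shock at 37°C for 30 minutes and fix at 0, 1, 2, 3, 4, 6 and 8 hours. Score at least 100 cells per condition blind, counting nuclear and uniform staining separately.

If importin makes entry earlier or more complete, screen with a fixed dose of it. Keep unsupplemented wells too, since excess could hide a weak effect. If entry is efficient either way, you may omit it. Choose times that capture both onset and plateau.

Evidence for a shortage is limited, so let your pilot decide. Extra importin does not appear to change period in flies, and any hit needs checking in pacemaker neurons before you say it delays the clock.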